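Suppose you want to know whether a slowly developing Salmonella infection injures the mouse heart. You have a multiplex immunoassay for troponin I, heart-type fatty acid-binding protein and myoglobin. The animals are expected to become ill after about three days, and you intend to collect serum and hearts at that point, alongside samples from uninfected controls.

**1. Would a normal panel at necropsy show that the heart was spared?**

No. In certain mice given anthrax lethal toxin, these markers are high while the animals seem healthy and can be normal during illness, although electron microscopy reveals damage. Other laboratories find troponin raised late. Neither pattern can be assumed for Salmonella, so allow for an early or a late peak.

**2. Would routine heart sections settle the matter?**

They might not. In wild-type mice given the toxin, sections are reported to look normal even while markers are high. Consider saving tissue for electron microscopy.

**3. How should you choose collection times?**

Pilot troponin I at about 24, 48 and 72 h, adding 6–8 h if you can and stopping sooner if humane endpoints require it. Note when signs start. Bleed vehicle controls identically at each time, avoiding cardiac puncture because it can contaminate samples with the markers. If the rise is early and brief, run the full panel early. If it persists at 48 h, keep both 24 and 48 h, and include 72 h if it is still climbing.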